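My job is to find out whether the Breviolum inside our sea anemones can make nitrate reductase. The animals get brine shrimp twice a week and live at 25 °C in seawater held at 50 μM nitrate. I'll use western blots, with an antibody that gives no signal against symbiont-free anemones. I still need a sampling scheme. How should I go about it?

Host cross-reaction is the obvious fear, but the symbiont-free animals cover that. What bothers me is the unbroken supply. Cells that never run short may get by on a sliver of enzyme, so a snapshot could miss something they make perfectly well.

These symbionts have constant nitrate and a fed host, so I risk a false no. Cultured Breviolum shows little or no band on ample nitrate, perhaps for that reason, and a strong one when resupplied after depletion. For anemones that's only a suspicion, so I'll pilot the schedule used for corals.

I'll stop feeding for two weeks, give 24 hours in nitrogen-depleted seawater, then add 50 μM nitrate in the light. I'll sample at zero, three and six hours, alongside untreated animals. In corals the signal is weak at three hours and fading by six, so I mustn't miss the middle sample. Each gel gets purified enzyme and an induced culture extract, and I won't read a blank from untreated animals as absent assimilation.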